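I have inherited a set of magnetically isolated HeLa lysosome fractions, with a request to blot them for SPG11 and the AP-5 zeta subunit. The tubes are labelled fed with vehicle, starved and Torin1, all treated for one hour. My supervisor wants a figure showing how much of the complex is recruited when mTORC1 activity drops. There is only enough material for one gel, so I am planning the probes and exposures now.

Where will mTORC1 be in each tube? Starvation releases it, but Torin1 locks it onto lysosomes, perhaps crowding out AP-5/SPG11/SPG15. So despite low kinase activity in both, I should expect stronger bands after starvation and weaker-than-fed bands after Torin1. I need exposures that show the fed bands well enough to reveal a loss. I will normalise to LAMP1 and divide each treatment by fed separately. I will also probe mTOR to check its retention. That would fit competition without proving it, and stop me blaming a faint lane on the preparation.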